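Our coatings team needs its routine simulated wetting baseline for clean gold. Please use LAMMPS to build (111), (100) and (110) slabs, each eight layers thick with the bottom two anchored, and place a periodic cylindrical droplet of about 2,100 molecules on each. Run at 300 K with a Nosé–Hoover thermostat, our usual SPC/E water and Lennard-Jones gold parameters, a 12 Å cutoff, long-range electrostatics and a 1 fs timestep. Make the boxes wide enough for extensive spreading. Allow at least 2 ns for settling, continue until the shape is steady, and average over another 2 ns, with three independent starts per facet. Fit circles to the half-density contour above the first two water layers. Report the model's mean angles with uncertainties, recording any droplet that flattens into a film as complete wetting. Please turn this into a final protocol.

The gold parameters hold the slab together, but they also set its attraction to water, and that may be strong enough to flatten the droplets on every facet. I would not be surprised by films. Since the team wants this model's baseline and has a rule for complete wetting, that outcome would be usable. Missing polarization and surface reconstruction limit comparison with real gold without undermining that purpose.

The thermostat alters dynamics as well as temperature, so it could affect spreading speed, but I expect little effect on a settled angle. The anchors suppress lattice motion, though six mobile layers should adequately separate them from the water. Periodic electrostatics couples the slab to its images, which the normal vacuum gap and slab correction handle. The cutoff lowers water's surface tension somewhat, but changing it would break comparability with our other runs.

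The cylinder removes contact-line curvature and also selects a spreading direction. That matters most on (110), where the atomic rows could slow an advancing edge. Running until the shape is steady and comparing independent starts gives reasonable, if imperfect, protection. Wide boxes keep the droplet from meeting its image, and excluding two water layers keeps density oscillations out of the fit.

I would run the protocol as specified. Build the three eight-layer slabs in wide boxes, anchor the bottom two layers, and add a periodic cylinder of about 2,100 SPC/E molecules. Use the usual gold parameters, a 12 Å cutoff, long-range electrostatics, 1 fs steps and Nosé–Hoover control of mobile atoms at 300 K. For each of three starts per facet, settle for at least 2 ns and until steady, then average for another 2 ns. Fit circles to the half-density contour above the second water layer, and report mean angles with standard errors across starts, recording films as complete wetting.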